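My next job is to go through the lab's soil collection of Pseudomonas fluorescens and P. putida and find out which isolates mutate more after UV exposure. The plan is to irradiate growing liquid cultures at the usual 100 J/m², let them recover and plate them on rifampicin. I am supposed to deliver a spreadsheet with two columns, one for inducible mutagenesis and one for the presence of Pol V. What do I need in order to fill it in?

I can enter a clear positive straight away, but a negative needs more work. In these species, 100 J/m² can erase a response that reaches severalfold or more at 5 J/m². I'll therefore rerun weak and negative isolates at 5 J/m², comparing mutants per viable cell with an unirradiated portion.

The plates cannot fill the second column. Pol V carriers can look negative at the high dose, and P. putida without it responds at the low one. I'll fill that column from a gene search and mark the negatives "pending" until their reruns are counted.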